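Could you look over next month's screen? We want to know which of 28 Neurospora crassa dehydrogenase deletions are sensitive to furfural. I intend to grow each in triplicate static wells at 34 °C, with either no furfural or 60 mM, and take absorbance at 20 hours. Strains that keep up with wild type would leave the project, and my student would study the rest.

Add agar before removing anything, because a strain can keep up in those wells and be markedly sensitive as a colony. If such defects need prolonged stress, that could explain the mismatch: 60 mM stalls wild type far longer on agar.

Run both formats at 0, 15, 30 and 60 mM, as some differences emerge only at moderate doses. Follow colonies for several days and compare treated-to-untreated extension ratios with wild type's. Score germination, lag and growth individually. Give your student every strain with a reproducible difference on any measure.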